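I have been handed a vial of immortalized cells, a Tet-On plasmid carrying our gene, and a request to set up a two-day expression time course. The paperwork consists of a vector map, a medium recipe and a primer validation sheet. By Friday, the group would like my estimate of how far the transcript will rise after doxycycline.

My first instinct is to say 10-100-fold, but the map only tells me what I am adding. What did these cells receive when they were immortalized? Some lines, including HGrC1, retain the Tet-Off activator tTA. It would run my promoter without drug, then give way to rtTA when I add doxycycline. I would expect a high start and probably little rise.

So I will first trace the derivation and list every introduced regulator, along with the promoters on the immortalizing genes. Next I will give parental cells a Tet-responsive reporter without rtTA. Strong signal that drops with doxycycline would indicate tTA.

The flat response is only a mechanistic prediction, so I still need a pilot at 0, 24 and 48 hours, with and without drug. Taking ΔCt as transgene minus reference, induction is 2^(untreated ΔCt − treated ΔCt). I must look at baseline ΔCt before normalizing anything.

Friday's estimate depends on that history. Without tTA, my instinct stands. With it, I will propose a cumate switch or another host.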